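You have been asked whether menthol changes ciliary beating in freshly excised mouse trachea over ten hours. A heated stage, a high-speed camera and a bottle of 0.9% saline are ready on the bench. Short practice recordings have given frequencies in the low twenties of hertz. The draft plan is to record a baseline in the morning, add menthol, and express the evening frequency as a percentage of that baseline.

**Question 1. What should the tissue sit in, and why?**

Use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. For one liter, dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose. In plain saline, beating would stop hours before your evening reading. Potassium keeps function normal for about two hours, but glucose is needed to prevent later slowing. Beating continues for twelve hours without added calcium, magnesium or buffer.

Dissect, hold and image in this solution, keeping the tissue at 37–37.5 °C without added CO₂. Avoid even a brief dissection in cold saline, and avoid hours of refrigeration. Either can cost close to half the beating cells.

**Question 2. Would a 30% rise by evening show that menthol stimulates cilia?**

It would not, because untreated tissue in this bath speeds up by roughly a third, for unknown reasons. Divide each trachea between menthol and vehicle alone, and record both pieces at the same times. For each mouse, calculate the effect as treated frequency minus time-matched control frequency. Measure your own drift first in a ten-hour pilot alongside L-15 with 10% fetal bovine serum. Expect some rise in that medium too.

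**Question 3. What else must you check before trusting the answer?**

Check that the tissue still moves fluid, since a few survivors can beat normally on a damaged surface. Record one second at about 300 frames per second for frequency. Follow with ten seconds at 30 frames per second to count beating cells and track 1 µm beads. Divide each bead's net displacement by its path length. Fresh tissue exceeds 0.9, whereas about 0.2 means Brownian motion.

Evidence for the recipe is thin and covers frequency only, so verify viability and pH as well as flow. Add calcium or a buffer if your question depends on extracellular calcium or controlled pH.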